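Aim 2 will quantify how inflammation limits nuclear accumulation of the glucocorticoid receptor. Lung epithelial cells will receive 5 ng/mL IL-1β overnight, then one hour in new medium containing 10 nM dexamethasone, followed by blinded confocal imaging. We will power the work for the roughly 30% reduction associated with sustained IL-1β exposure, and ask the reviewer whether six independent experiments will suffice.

Before counting replicates, I would ask whether the borrowed effect size belongs to this schedule, which withdraws the treatment before the test. Some effects that take hours to establish fade soon after their trigger is gone, so a figure obtained with the trigger present may not transfer.

Your new medium lacks IL-1β. The calculation will therefore overstate your power, and you could report a confident negative about an inhibition that is real.

The 30% applies to pretreatment followed by IL-1β throughout the steroid hour. For unknown reasons, pretreatment alone and simultaneous addition alone each leave nuclear receptor near the steroid-only level. Please specify 5 ng/mL IL-1β in the challenge medium, and give the controls the same medium change. Then calculate the replicate number from a 30% reduction and your own variation between experiments.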